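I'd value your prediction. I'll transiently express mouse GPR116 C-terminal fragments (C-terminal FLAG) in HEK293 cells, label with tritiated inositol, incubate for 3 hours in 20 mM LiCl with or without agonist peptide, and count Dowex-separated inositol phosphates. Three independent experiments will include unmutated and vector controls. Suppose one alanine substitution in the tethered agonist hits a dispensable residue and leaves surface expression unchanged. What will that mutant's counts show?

I start with what this construct does unprompted. The C-terminal fragment carries its tethered agonist already exposed, so it should drive Gq/11 and phospholipase C without added peptide. Lithium blocks inositol phosphate recycling, letting that activity accumulate as counts over three hours. If the substituted residue is dispensable and surface expression is unchanged, the mutant should do the same.

Could the FLAG tag distort the peptide response? It sits on the cytoplasmic tail, across the membrane from the agonist pocket, and leaves the critical N-terminus alone. It might slightly affect trafficking or coupling, but the unmutated fragment carries it too. To change my prediction, it would have to silence the receptor or interact specifically with this substitution, and neither seems likely.

I also wonder about a ceiling. A tethered agonist has a very high local concentration, so soluble peptide may find few additional receptors to activate. Three hours of strong signalling in lithium can also draw down the labelled lipid pool. Both effects could shrink the peptide increment and conceal a mild defect, but neither would make a fully functional mutant differ from its parent. A shorter incubation or less DNA would matter only if I wanted to resolve subtle differences.

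So I expect the mutant's counts without peptide to be well above vector, probably severalfold as a rough estimate, and about equal to those of the unmutated fragment. With peptide, they should again track the unmutated fragment, staying high with probably a modest further rise or none. Vector cells should remain low in both conditions. I would compare vector-subtracted basal counts as a percentage of the unmutated value within each experiment, expecting about 100%. A small fold response to peptide would reflect an already active receptor, whereas losing an essential residue should give low basal counts that peptide can restore.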